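One micromolar LDN-193189 wipes out a cellular signal triggered by the growth factor BMP. When TGF-β triggers the same signal, some persists, possibly because the inhibited receptor still assists a neighbour. Anyone assuming a complete block could underrate that signal's importance. Whatever continues after an incomplete shutdown can look independent of the thing shut down.

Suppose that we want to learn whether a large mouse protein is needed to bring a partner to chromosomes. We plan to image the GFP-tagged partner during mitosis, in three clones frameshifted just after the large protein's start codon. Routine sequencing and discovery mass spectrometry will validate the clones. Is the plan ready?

The frameshift, like the drug, is being credited with a total block. Any surviving protein might recruit the partner, and we would wrongly declare it unnecessary. A second drug can finish the block in the signalling case, but here we need a different allele.

These frameshifts can leave up to roughly 10% of normal protein, probably through downstream initiation, although only one protein supports that figure. Intervening out-of-frame ATGs and missing peptides do not prove absence. Before running, make an independent deletion lacking the transcript, and stain it for the large protein beside the clones and wild type. Treat weak staining as possibly real until that comparison is made, and test the partner's recruitment in the deletion too.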